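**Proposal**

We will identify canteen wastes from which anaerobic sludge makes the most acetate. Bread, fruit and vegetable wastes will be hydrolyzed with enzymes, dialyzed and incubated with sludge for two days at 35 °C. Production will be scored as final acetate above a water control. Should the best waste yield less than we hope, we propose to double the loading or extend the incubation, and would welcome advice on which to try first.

**Review**

Both options rely on a score that assigns an entire difference to one activity. Such scores run high when something else adds to the difference and the control can't mimic it. Exercise physiologists meet this when they call all fluid not passed as urine "retained": stool water is included, so a poorly absorbed drink looks better than it is.

Here, any acetate remaining in a hydrolysate would be booked as the sludge's output. Doubling the loading would double that contribution, and could look like an improvement with no extra fermentation. A longer incubation would leave its origin just as uncertain.

Before either, establish where each culture starts. In stool fermentations, food digests can supply acids despite extensive dialysis, and an endpoint above the control can conceal a net loss. Whether your wastes do so needs checking. Sample every bottle immediately after adding sludge, including a water control taken through hydrolysis and dialysis, and freeze the supernatants. Carryover should appear as a higher start than the control's. Score each bottle's change minus the control's change, and take fresh baselines at every new loading.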